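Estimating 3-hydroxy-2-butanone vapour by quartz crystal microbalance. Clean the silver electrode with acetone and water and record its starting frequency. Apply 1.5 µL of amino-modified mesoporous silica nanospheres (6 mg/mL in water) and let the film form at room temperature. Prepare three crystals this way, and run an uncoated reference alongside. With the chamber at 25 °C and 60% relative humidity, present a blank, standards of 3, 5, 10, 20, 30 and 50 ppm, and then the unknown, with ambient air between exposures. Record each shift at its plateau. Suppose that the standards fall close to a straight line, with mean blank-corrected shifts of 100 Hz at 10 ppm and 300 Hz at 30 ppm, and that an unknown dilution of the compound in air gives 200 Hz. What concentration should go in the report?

Your standards give a slope of 10 Hz per ppm with essentially no intercept. If the reported value later proved wrong despite good controls, I would look first at whether the coating changed between calibration and the unknown. The unknown comes last, straight after 50 ppm, and neither the initial blank nor the uncoated reference would reveal lost binding capacity. Analyte could remain in the pores, or its ketone group could react with surface amines.

For a true 25 ppm to read as 20, though, sensitivity would have to fall by 20%. Progressive loss on that scale should flatten the upper end of an ascending calibration, whereas yours stays close to linear through 50 ppm. Substantial retention would also leave the frequency below its baseline after airing. The loss would therefore have to appear abruptly after the last standard, which is unlikely for these films in one session at 25 °C. Ageing matters more when a calibration is reused days or weeks later. Repeating the 20 ppm standard afterwards would test this directly, but nothing here suggests a correction is needed.

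The other thing a bare reference would miss is water uptake by the porous film. To bias the result, humidity would have to differ between the unknown and the standards. You measure both in the same chamber at 60% relative humidity, and the unknown is simply the same compound in air, so there is no evident source of a discrepancy worth tens of hertz.

Taking the 200 Hz as blank-corrected in the same way as the standards, report about 20 ppm 3-hydroxy-2-butanone in the air presented to the sensor. That lies well within your calibrated range, and its uncertainty should come from the calibration fit and the spread among the three crystals.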